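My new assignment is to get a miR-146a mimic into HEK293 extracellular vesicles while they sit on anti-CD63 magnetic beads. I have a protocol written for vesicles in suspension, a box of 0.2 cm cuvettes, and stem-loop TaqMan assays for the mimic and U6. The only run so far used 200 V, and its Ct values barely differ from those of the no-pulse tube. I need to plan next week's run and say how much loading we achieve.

What is my no-pulse tube actually measuring? Beads adsorb double-stranded mimic, and some of it outlasts washing and RNase. My ratio is therefore roughly (loaded + background)/background, which sits near one whenever background dominates. Extra washes would cost vesicles, and extra RNase would do little. Above all, I need to occupy the bead surface before the mimic arrives.

I will take up the washed EV-beads in half the final volume of electroporation buffer and give them 5 minutes at room temperature with 25 µg/mL poly(A). It can stay, as my stem-loop assays tolerate it. Then I will add the remaining buffer, followed by mimic to 10 ng/µL.

Our 200 V is only 1 kV/cm, and 3 kV/cm may load more, so I will run 0, 200 and 600 V with short pulses, after checking plain buffer for arcing. Each sample goes straight into 5 mM EDTA to limit aggregation, then onto ice for 45 minutes. One magnetic wash with 200 µg/mL RNase A in Tris-EDTA follows, then 20 minutes rotating in fresh solution at room temperature.

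Three days at −20 °C in that solution can trim background further but may cost half my U6, so I will freeze half of each sample and compare.

Enrichment is E_mimic^ΔCt_mimic / E_U6^ΔCt_U6, with E the per-cycle amplification factor and ΔCt unpulsed minus pulsed. I will only pair tubes blocked and stored alike.

These settings rest on narrow evidence, so I want to see blocking reduce the no-pulse signal and enrichment grow with voltage. I will include EV-free beads normalised to a spike-in, remembering that they overstate adsorption. I also need a detergent-plus-nuclease tube, because pulsing can make resistant aggregates, whereas enclosed mimic should become digestible. My report will say that blocking clarifies the measurement without raising uptake, and that elution and delivery are untested.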